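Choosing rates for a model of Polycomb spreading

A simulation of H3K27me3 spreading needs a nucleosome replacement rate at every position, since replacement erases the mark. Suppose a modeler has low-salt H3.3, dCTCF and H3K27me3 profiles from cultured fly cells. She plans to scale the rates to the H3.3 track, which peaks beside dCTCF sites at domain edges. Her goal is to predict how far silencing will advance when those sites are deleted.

Scaling rates this way would build in a barrier of rapid erasure that probably does not exist. Although H3.3 and replacement rise together at GAGA factor sites, new-histone labeling at dCTCF boundaries falls below the surroundings just where H3.3 peaks. Take relative rates from metabolic labeling in the same cells, checked against nucleosome occupancy, and give these boundaries their own parameter. Until then, run both flat and locally reduced rates, and report how the predictions differ. The reduction has no established size and rests on averages from one cell line.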